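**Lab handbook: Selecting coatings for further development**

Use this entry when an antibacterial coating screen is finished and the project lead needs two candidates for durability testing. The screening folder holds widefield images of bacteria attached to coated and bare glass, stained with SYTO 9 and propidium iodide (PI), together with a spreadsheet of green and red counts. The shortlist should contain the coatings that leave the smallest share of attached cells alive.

1. **Mark each green percentage as a maximum.** Damaged cells apparently lacking nucleic acids give PI nothing to stain, but retain peripheral SYTO 9 that PI cannot dislodge. Widefield images show them as live.
2. **Reject no coating on that percentage alone.** One that empties cells could rank poorly despite working well.
3. **Reimage candidates, bare glass and killed controls by structured illumination.** This separates rims from interiors.
4. **Score the channels separately.** Overlays hide double staining. Record PI-free green interiors as I, all red interiors as R, and PI-free hollow rings as H.
5. **Rank by I/(I+R+H), lowest first.** The spreadsheet overstates this by a factor of 1+H/I, which can differ between coatings and reorder them.
6. **Flag red shells around green interiors.** They suggest extracellular nucleic acids and, when frequent, invalidate the maximum in step 1.
7. **Obtain colony counts for the finalists.** Intact membranes do not guarantee growth.
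8. **Record whether rings actually occurred.** Outside results are mixed, and the evidence is qualitative, largely from one ethanol-treated *Staphylococcus aureus* strain.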